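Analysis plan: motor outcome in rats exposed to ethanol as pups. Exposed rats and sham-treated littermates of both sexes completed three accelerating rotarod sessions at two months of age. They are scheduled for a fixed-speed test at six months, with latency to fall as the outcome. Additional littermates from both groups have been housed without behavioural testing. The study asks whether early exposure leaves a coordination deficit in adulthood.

Rationale. Latency reflects learned skill as well as coordination. Impaired rats may gain more than controls from the same early sessions and then match them at every speed. Comparing only the retested rats would therefore favour a null result, and adding animals or raising the speed would not remove that bias.

History. We will tabulate each rat's motor tests, trial counts and ages. Any accelerating session will count as training, however long ago it occurred.

Primary comparison. The untested littermates will be kept off all motor apparatus until six months. The fixed-speed test will be their first motor task, run alongside the experienced rats. The primary estimate will be the exposed-minus-control latency difference in these naive animals, allowing for litter and repeated trials.

Fallback. If too few naive rats remain, the experienced rats will receive an unfamiliar test with rapid reversals of rotation. They will run the familiar protocol in the same week, so that deterioration with age is not mistaken for a newly exposed deficit.

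Inspection. All results will be plotted by trial and sex before pooling, since averages can conceal a short-lived difference.

Interpretation. A deficit seen only in naive rats or only during reversals will be taken to suggest compensation. Normal performance under those conditions too will support preserved coordination. If neither check is completed, any null will be reported as applying to previously trained rats, with a compensated deficit not excluded.

Limits and confirmation. The evidence for masking is narrow and comes from mice, and its duration is uncertain. Reversals also add difficulty along with novelty, and our existing rats were not randomised to training. If the outcomes disagree, we will randomise new littermates within each exposure group to training or none and test all at one age. We will estimate the interaction as (control minus exposed latency in naive rats) minus (control minus exposed latency in trained rats). A positive value with a confidence interval excluding zero will support masking.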